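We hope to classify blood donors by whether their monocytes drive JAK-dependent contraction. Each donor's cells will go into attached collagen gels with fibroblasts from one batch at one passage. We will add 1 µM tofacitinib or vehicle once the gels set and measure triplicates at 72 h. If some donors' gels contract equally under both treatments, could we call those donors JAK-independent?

Differences among fibroblasts would ordinarily cloud this comparison, but your common batch and passage take care of that. My concern is that you would be labelling a multiday process from an intervention at its very beginning. A negative result of that kind cannot distinguish an unnecessary pathway from a badly timed inhibitor.

With your schedule, even donors whose gels depend on JAK are likely to look independent, so the category could be an artefact. In these co-cultures, contraction survives 1 µM tofacitinib given on day 0, yet is mostly lost when the drug first arrives at 24 h. Blocking the TGF-β receptor succeeds only at the earlier of those times. The early failure of tofacitinib has no established explanation.

Give every donor another triplicate that spends its first day without drug. At 24 h, check that vehicle gels have not begun shrinking, then bring the existing medium and gel to 1 µM. Base the classification on that arm against matched vehicle. For any donor who still seems unresponsive, confirm phospho-STAT3 suppression in parallel gels and try other addition times before contraction starts, since 24 h may not suit everyone.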